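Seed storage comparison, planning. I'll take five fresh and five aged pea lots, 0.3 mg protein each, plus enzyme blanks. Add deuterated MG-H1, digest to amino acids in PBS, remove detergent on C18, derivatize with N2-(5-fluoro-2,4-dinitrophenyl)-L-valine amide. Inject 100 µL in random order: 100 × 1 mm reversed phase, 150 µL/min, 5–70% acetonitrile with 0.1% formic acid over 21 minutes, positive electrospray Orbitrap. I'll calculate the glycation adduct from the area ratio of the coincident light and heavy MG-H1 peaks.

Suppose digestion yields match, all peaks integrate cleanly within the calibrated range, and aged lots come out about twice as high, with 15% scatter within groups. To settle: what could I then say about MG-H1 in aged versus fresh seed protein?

Let's start with what this kind of assay was built around: soluble proteins such as albumin, which proteases digest readily and which give fairly clean digests. Pea storage proteins are harder to dissolve, can aggregate with age, and bring detergent and seed constituents along. Unequal release of MG-H1 would be our first worry, because a free deuterated standard can't correct for adduct left in peptides. But our digestion yields match. Some resistant, heavily modified material could hide within that match, although it would most likely make the aged lots read low.

Next we have cleanup and electrospray. MG-H1 could be partly retained on detergent-coated C18, and 100 µL is a large injection for a 1 mm column, so losses and ion suppression could be substantial. To fake our result, though, they would have to shift the light signal relative to the heavy one twofold between groups. The standard goes in before digestion, shares the cleanup and derivatization, and reaches the source at the same moment as the analyte. Those effects therefore cancel, and the clean peaks tell us the column is coping.

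Could we be making MG-H1 during digestion? Aged extracts would need to carry enough extra methylglyoxal or precursors to generate as much adduct as the entire fresh signal. That is unlikely with isolated protein, from which most small molecules have been removed. Any adduct contributed by the proteases themselves appears in our enzyme blanks, and we subtract it.

So we can say that protein from the aged lots contains about twice as much enzymatically releasable MG-H1 per milligram as protein from the fresh lots. With five lots each and 15% scatter, a rough 95% interval is 1.6- to 2.5-fold. That supports accumulation of this adduct in the extracted protein during storage, without telling us which proteins carry it or whether it affects viability.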